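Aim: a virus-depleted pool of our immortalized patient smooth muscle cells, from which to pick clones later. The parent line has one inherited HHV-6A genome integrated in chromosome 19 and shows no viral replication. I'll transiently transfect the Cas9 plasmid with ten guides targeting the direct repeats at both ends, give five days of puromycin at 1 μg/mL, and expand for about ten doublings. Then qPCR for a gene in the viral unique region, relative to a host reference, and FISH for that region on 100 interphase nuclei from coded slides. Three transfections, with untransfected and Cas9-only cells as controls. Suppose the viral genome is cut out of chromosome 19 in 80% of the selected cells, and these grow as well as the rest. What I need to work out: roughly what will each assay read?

Let's start with 100 selected cells: 20 keep the integrated genome and 80 have cut it out. They grow equally, so that ratio holds.

Both assays detect the unique region wherever it sits, so we need to follow the excised DNA. It could linger as a fragment or circle, but without replication, ten doublings dilute it about a thousandfold. Even with no degradation, we would have only 0.8/1,024, or roughly 0.001 copies per cell, against 0.2 still integrated. To matter, it would have to replicate nearly in step with the cells, and we have no sign of viral replication in this line.

Could it reintegrate? Occasionally it might, and those cells would stay positive. But moving our answer from 20% to 30% would take stable reintegration in one of every eight excised cells. Recapture of a roughly 150 kb fragment is likely to be much rarer, and screening the eventual clones will exclude such cases.

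So we expect qPCR to read about 20% of the controls, or 0.2 copies per cell, a normalised delay of about 2.3 cycles. FISH should show about 20 positive nuclei per 100, roughly 12–28 with sampling variation. Untransfected and Cas9-only cells should retain one copy per cell, with nearly all nuclei positive.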